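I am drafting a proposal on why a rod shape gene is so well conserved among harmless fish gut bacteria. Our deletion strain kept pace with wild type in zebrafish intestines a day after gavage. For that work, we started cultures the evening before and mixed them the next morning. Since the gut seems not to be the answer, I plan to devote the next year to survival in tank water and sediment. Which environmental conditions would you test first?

I would first make sure that you have excluded the gut. Your morning cultures had probably stopped growing, and a shape defect can vanish in that state. Such cells may get past the host's early stresses before resuming division, leaving even a very large disadvantage unseen. Support for this comes from mice and is sparse, so spend a few weeks checking before committing a year.

1. Follow each strain's growth in your usual medium, and photograph cells in log and stationary phase. Allow for a lagging mutant.
2. Gavage separate groups with a log-phase pair and a stationary-phase pair. Confirm morphology in those very mixtures, and match live counts and handling.
3. Score each fish as its mutant/wild-type output ratio over the corresponding plated input ratio. Test the logged scores between groups. The ratio of geometric means estimates the phase effect.
4. Compete the mixtures in broth, and measure survival after brief bile exposure, to explore general costs and fragility.

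A log-phase deficit would keep the gut in your proposal. Scores near one in both groups would make water and sediment a more reasonable next step.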